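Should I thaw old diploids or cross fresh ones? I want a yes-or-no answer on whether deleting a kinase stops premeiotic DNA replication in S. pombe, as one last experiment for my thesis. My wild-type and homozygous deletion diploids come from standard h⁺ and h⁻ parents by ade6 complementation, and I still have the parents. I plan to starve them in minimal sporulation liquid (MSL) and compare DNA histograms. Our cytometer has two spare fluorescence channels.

Best answer: A quick histogram could make cells that never entered meiosis look blocked, or fused pairs look replicated. Even wild-type ade6 diploids can include cells that mate or fail to express both mating types, probably because of mat1 instability. Cross fresh ones, but check them too, as nobody has established how often this changes an answer.

1. Starve several independent wild-type isolates for 24 hours and score about 200 cells from each. If nearly all sporulate without mating, keep them. Inspect the deletion strain for mating as well.
2. If the cultures are mixed, add fluorescent map3 and mam1 promoter reporters, which mark P and M expression. That is a good use for your spare channels.
3. For each run, inoculate fresh cells at OD600 0.025 in 20 ml of MSL with nitrogen but no amino acids. Grow overnight to 0.3–0.5, wash three times in nitrogen-free MSL, and resuspend in 25 ml at 0.5. Sample over the following day.
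4. Starve mei3Δ and mei4Δ diploids alongside to locate 2C and 4C, respectively.
5. Exclude clumps. If you added reporters, compare the profiles with and without a gate on small, double-positive cells. Collect extra events, because the gate discards cells.
6. Confirm meiosis in the control by microscopy.

If gated mutant cells stay at 2C while the control reaches 4C, you have an arrest before replication.

Should the block look partial, or should this grow into a new project, switch to P and M parents carrying nonswitching H1Δ17, each linked to a different antibiotic marker. Mate on malt extract and streak the next day onto yeast extract with both drugs to obtain diploids that respond more uniformly.

Gated ordinary diploids give the same qualitative answer as those strains, so for your question, cross fresh ade6 diploids, inspect them, and gate if they are mixed.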